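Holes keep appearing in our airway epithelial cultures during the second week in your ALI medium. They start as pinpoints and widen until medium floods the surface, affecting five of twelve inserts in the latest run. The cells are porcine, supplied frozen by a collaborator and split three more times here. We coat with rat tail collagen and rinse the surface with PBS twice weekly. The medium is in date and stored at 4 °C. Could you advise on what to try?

The likeliest cause is that the cells are running short of growth capacity after freezing and three further splits. Such cells often reach confluence but cannot maintain the sheet as it differentiates. Please ask your collaborator for the passage number at freezing and the oxygen level used, and try the earliest vial with just one expansion. Seed about 150,000 to 250,000 cells per cm² and airlift only when fully confluent. Adding 5 to 10 µM Y-27632 during expansion usually helps. Try keeping 10 µM after airlift in a few extra inserts, since pig cells grown long term with it can develop gaps without it.

The other possibilities, in order, are these:

- The coating may be failing, particularly if it is a thick layer or gel, which airway cells can digest and contract. Curled hole edges suggest this. Try a thin coat at about 30 to 50 µg/mL, or human placental collagen IV at 60 µg/mL.
- Rinsing may be starting the holes, especially if they appear where the tip points. Skip washes for the first two weeks, then wash weekly with warm PBS containing calcium and magnesium, added down the wall and removed without vacuum.
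- The cultures may be drying or underfed if failures cluster in outer wells or follow weekends. Feed every 48 hours, fill spare wells with sterile water and check for bubbles beneath the membranes.
- If this is a late-passage line grown feeder-free with Y-27632, expansion at ambient oxygen may have left it prone to detaching. To check, expand early stock at 2% and ambient O₂, then differentiate both at ambient with the inhibitor.

To separate the common causes in one run, seed twelve inserts with your earliest cells, six on each coating, and give half of each group your current rinse. If all hold, cell condition or seeding was probably responsible. Otherwise, the pattern should point to coating or washing. Test for mycoplasma too, and check the supplemented medium's use period, which is shorter than the expiry on the bottle.

Flooded inserts rarely recover, although pinpoints may close if you stop rinsing and gently remove leaked medium daily. If holes persist, try another donor and send us the lot numbers and photographs, since porcine cells may need different conditions from human cells.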